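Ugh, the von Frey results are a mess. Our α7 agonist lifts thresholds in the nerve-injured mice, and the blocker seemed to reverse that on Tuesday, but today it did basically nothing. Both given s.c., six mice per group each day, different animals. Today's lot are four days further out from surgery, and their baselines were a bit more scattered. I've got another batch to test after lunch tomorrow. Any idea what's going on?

My best bet is sampling noise. With six mice per group and scattered von Frey baselines, a partial reversal can easily look complete one day and absent the next. Plot each mouse's log threshold before and after dosing for both days. If one or two animals drive the difference, the runs may not really disagree.

If all of today's blocker mice look like agonist alone, suspect the solution or timing, so make it fresh and check the dilution, salt correction and injection times. The four extra days are less likely to matter, unless you're within the first week or two after surgery or baselines are drifting back toward normal.

Tomorrow, allow an hour on the mesh, take baselines, exclude mice that miss a preset allodynia cutoff and balance groups by threshold. Give the blocker about 15 minutes before the agonist at a separate site, staggering injections so that each mouse is tested blind at the agonist's peak. Keep Tuesday's doses. Put most animals into agonist alone and the combination, retaining vehicle and, if numbers allow, blocker alone.

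Then analyze all three runs together with day as a blocking factor. If reversal still looks weak, run a blocker dose range at one postoperative day (for MLA, up to about 10 mg/kg s.c.). MLA reaches peripheral receptors but enters the brain poorly, so even that dose may miss a central effect. It does block centrally in some settings, so check brain occupancy by ex vivo binding, or test α7 knockouts, before ruling out α7.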